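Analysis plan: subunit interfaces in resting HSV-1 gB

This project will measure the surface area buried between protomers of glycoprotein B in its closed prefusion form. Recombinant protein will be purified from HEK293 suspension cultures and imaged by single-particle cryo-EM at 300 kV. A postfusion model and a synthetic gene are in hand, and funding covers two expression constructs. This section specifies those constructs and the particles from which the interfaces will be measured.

Interfaces will be measured on wild-type gB, residues 31–904, extracted in DDM/CHS at pH 8, which should be about four-fifths closed. We will omit the customary central-helix prolines, including H516P. Closed gB needs that helix straight, just as postfusion gB does, so breaking it traps an open, primed intermediate. Our second construct, S392C/A527C alone, should give uniformly closed trimers through a disulfide, at the cost of local loop distortion. Because supporting evidence is limited, we will count states by 3D subclassification and model only classes with straight helices and a sealed apex.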